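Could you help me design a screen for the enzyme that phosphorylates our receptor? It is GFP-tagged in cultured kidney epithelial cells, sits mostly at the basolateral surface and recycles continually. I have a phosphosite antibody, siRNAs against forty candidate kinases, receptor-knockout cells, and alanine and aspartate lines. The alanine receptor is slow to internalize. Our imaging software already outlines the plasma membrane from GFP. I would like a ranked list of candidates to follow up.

Most people would rank knockdowns by loss of antibody signal within that membrane outline. Yet the surface receptor may be unstained to begin with, leaving you ranking noise. Your alanine result hints that the phosphorylated form passes briefly through the interior, so establish the readout first.

1. Blot both variants beside untreated and dephosphorylated wild type. If aspartate is recognized specifically, test it as each plate's detection control. Its epitope survives phosphatases, so it can light up a surface that is dark in wild type.
2. Find a recycling block that visibly traps GFP. Stain with and without it, measuring surface and interior separately.
3. Proceed if wild type gains staining on internal GFP while equally treated alanine and knockout cells do not. Support for this pattern comes from one antibody, so repeat the pilot independently and set thresholds from it.
4. Screen under the block, ranking by background-subtracted internal antibody signal divided by internal GFP. Flag wells with little trapped GFP, since these may reflect altered trafficking.

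Confirm hits without the block, for example by immunoprecipitation and blotting, because trapping could itself induce phosphorylation.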